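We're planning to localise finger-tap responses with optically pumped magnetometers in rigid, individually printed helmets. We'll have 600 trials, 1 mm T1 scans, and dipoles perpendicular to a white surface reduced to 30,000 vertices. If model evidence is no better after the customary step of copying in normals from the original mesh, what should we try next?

That step sharpens an estimate without changing what is estimated. When such a correction is smaller than an instrument can detect, the fit stays put, even if a substantially different model would do better.

In conventional MEG, restored or patch-averaged white normals move about 10°, against a detection limit near 15°, which is probably why they don't help. I suspect the same here, so a tie wouldn't show that your orientations are already right.

Try white-to-pial link vectors, which differ by about 25° and usually improve conventional MEG fits. Retain identical vertices on both surfaces, point each dipole from its white vertex to its pial partner, and recompute the lead fields. Your closer sensors may resolve smaller angles, so simulate patches at your signal-to-noise ratio and rotate orientations in 7° steps until free energy drops by 3. If the links exceed that angle, test them on the real data, looking for a gain above 3.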